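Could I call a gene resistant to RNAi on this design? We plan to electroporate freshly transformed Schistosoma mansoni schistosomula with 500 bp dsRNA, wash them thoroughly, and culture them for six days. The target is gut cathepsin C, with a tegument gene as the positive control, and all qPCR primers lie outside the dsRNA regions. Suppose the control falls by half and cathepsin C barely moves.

Best answer: Leftover template DNA can mask knockdown, but your primers wouldn't amplify it.

Look instead at your reliance on a short exposure, validated in a different tissue. Where a reagent has more than one way in, interrupting the slower route can deprive some tissues more than others. A positive control then vouches only for its own location.

Your wash ends uptake from the medium, so the tegument control could respond while the gut gets too little. You would be calling a perfectly silenceable gene resistant.

In fact, your supposed result is what delivery alone can produce. At this stage, electroporation followed by washing gives about 50% knockdown of tegument transcripts and only 0–15% of gut ones. Continued soaking takes both to about 75% or beyond, probably because the worms begin ingesting dsRNA very early.

Not every lab finds this, so test it. Add unpulsed wells of about 400 worms in 1 ml of Basch Medium 169 with 5% serum, and leave them in 30 µg/ml dsRNA for six days. Include an irrelevant dsRNA and a gut gene known to respond. Consider resistance only if that gut control falls and cathepsin C still doesn't.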